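Blue light-collecting antennae sit loosely on cyanobacterial membranes. I read that EDTA, used to speed NADPH production by removing part of ATP synthase, takes the antennae off too. In dim light, this cancels much of the gain and produces a false plateau.

EDTA can also stop a fluorescent wall-binding protein from labelling certain bacteria, possibly by removing surface layers or needed ions, so true binders look negative. Both times, a reagent's side effect passes for a property of the specimen.

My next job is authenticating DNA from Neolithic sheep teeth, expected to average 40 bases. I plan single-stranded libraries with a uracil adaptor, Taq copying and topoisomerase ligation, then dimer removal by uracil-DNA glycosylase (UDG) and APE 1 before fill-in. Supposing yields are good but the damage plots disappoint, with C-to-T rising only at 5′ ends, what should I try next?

I too am trusting a reagent to remove just one thing, when it will take whatever it can reach. Dimers are my ATP synthase, and the sheep's deaminated cytosines are my antennae. I would underestimate damage and perhaps drill another tooth needlessly.

Copying first doesn't secure the signal. This digestion can abolish the 3′ rise while yield, mapping and, inexplicably, 5′ damage hold up. Antennae can be added back, but lost sequence information can't, so I would return to the same extract. I'd use an adaptor with an abasic dSpacer replacing its uracil, and omit both enzymes. A blank and input dilutions would show where its weaker dimer suppression fails. Then I'd sequence shallowly, looking for damage at both ends.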